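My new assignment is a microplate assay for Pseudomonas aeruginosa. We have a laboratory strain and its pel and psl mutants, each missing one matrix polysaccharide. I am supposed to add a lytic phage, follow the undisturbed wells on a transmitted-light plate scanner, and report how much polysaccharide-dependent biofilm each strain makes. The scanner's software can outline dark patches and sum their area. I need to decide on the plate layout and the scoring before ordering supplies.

I should find out whether a dark patch here always means polysaccharide-dependent biofilm. In Vibrio cholerae it need not: a mutant without its matrix polysaccharide can form aggregates during phage infection that wild type does not. I don't know that Pseudomonas behaves likewise, but it is a good reason to check before summing every outline.

The key addition is this species' own matrix-null strain, treated with my phage. A single mutant won't serve, because it retains another polysaccharide. I'll request one lacking Pel, Psl and alginate.

I'll scan a few wells of it and the parent from start to finish, then examine the outlines. If the null barely scores, the standard software is fine. If it scores substantially, I'll look for an area limit that drops its clumps and keeps the parent's biofilms, and apply that everywhere. Borrowing a limit from V. cholerae could discard real Pseudomonas biofilm. If the sizes overlap too much, I'll stain the matrix.

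The pilot plate goes first, and the pel and psl comparison waits until the null is near zero with parental biofilm intact.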